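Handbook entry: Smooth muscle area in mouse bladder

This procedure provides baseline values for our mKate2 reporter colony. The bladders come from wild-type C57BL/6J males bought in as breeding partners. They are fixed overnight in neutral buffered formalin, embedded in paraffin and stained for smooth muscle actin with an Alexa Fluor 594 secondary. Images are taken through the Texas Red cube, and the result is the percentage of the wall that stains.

1. Check the animal's genotype. Where mKate2 is expressed, its fluorescence can outlast formalin, paraffin and dewaxing, adding to the Alexa Fluor 594 area. These males are wild type, so proceed with the usual dye and cube.
2. Image stained sections and a no-primary control at one exposure, so that their intensities are comparable.
3. Set a single threshold above the control's background to exclude autofluorescence and nonspecific secondary binding.
4. Divide positive area by wall area and multiply by 100, which allows for differences in section size.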